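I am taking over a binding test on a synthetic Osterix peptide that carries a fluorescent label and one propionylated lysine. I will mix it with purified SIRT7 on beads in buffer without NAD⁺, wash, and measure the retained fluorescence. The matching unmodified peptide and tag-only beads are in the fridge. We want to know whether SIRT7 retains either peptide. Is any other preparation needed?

SIRT7 beads do miss much of the endogenous Osterix from MC3T3-E1 cells unless those cells receive nicotinamide before harvest. That concerns prey supplied by living cells, though. My peptides have their modification state fixed by synthesis, and no cells or lysate enter the tube, so there is nothing to pretreat.

I will run the assay as written, offering equal concentrations of each peptide to SIRT7 and tag-only beads, subtracting the background and comparing the fractions retained. The nicotinamide stays on the shelf.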